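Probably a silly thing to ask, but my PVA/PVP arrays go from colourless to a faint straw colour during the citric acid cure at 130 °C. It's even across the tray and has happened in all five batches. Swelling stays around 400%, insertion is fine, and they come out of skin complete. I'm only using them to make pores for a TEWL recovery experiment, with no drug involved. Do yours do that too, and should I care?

A faint straw colour is normal for PVA/PVP cured with citric acid at 130 °C, and for your purpose I wouldn't worry about it. Both polymers can yellow slightly when heated in air, and acid encourages a little dehydration of the PVA. It takes only a trace of the products to tint a clear material.

Even colour across five batches, steady swelling, good insertion and intact removal all point to a reproducible cure. Keep the temperature and time as they are, since easing off to lose the colour would also change the crosslinking partway through your experiment.

Note the tint in your methods and photograph a typical array on white paper as a reference. If a later batch comes out brown, patchy or brittle, check the oven temperature and cure time first. Otherwise, carry on with the TEWL work.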